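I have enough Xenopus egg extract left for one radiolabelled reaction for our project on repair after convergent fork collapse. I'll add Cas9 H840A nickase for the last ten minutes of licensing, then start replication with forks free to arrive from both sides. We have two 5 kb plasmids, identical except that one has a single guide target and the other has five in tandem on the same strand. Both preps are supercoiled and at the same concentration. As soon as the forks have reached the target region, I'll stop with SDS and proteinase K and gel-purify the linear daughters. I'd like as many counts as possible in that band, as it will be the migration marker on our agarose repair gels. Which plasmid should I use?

With nicks confined to one parental strand, converging forks should give one broken, linear daughter and one circular daughter on the intact template. Five targets therefore cannot give five times the counts. What matters is the fraction of plasmids that have released a linear daughter when you stop.

A single target gives each plasmid one opportunity to be bound and cut during your ten minutes. That nick must then survive until a fork arrives, in an extract that ligates exposed nicks efficiently. Bound Cas9 should hinder resealing, but any molecule that escapes cutting, or loses Cas9 and is repaired, puts its label into circles. Five targets make it much less likely that every site is intact.

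Could the array destroy the product instead? Nicks on the same strand leave the complementary strand continuous, so they should not create double-strand breaks before replication. Adding the nickase late also limits any effect on licensing. Extra bound Cas9 might delay forks, which matters with your early stop, but neither fork needs to cross the whole array. Each broken arm should come free when unwinding reaches the first open nick on its side, leaving the intervening DNA with the circular daughter. SDS and proteinase K will then remove any protein links.

That does mean the linear daughter can lack the stretch between the outermost nicks. For closely spaced targets, this would be roughly one or two hundred bases out of five thousand, costing only a few percent of the label. Different nick combinations could broaden the band slightly, but it should still be recoverable in one slice and serve to identify linear products on ordinary agarose gels. Stopping promptly also limits smearing from resection.

I would use the five-target plasmid, keeping the guide-loaded nickase in excess over the total number of sites and cutting the gel slice to include material just below 5 kb. I am fairly confident this will give more counts, although the advantage will be small if a single site is already nicked almost completely.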